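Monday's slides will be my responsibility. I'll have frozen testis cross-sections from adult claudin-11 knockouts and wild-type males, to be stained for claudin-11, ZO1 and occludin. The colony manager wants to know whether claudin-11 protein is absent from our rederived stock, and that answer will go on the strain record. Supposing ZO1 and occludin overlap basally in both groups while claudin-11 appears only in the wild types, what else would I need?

I'd have a problem if I were using that overlap to call the junctions intact. Adult claudin-11 knockouts keep it in sections even though their barrier leaks and their whole-mounted tubules show fragmented ZO1. But the record asks only whether a protein is gone, and sections show clear loss reliably. ZO1 and occludin just tell me where to look. I'll stain both groups together and image them at identical settings. If claudin-11 is bright in wild types and at background in knockouts, I'll record it as undetectable and finish there.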